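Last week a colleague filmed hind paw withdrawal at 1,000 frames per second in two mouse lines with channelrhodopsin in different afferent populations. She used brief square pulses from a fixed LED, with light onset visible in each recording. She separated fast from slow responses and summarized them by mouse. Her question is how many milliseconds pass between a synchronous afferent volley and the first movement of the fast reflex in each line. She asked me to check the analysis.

A hasty verdict would wrongly call this experiment incomplete because it lacks slowly rising light. That objection applies when someone uses pulses to argue that two lines respond alike in general. Synchronous firing can then hide differences in typical latency and trial-to-trial consistency that a ramp might expose.

Her question, however, concerns the delay after a synchronous volley. A pulse supplies that volley and a sharp time zero. Latency under a ramp would include the time spent reaching an effective intensity, swamping the milliseconds she wants to measure.

She should continue as planned. For each trial, subtract the light-onset frame from the first-movement frame, counting one millisecond per frame. Confirm that the boundary between fast and slow responses sits at the trough of her own histogram, expected at around 75 ms. Report the proportion and latency of each class, and compare fast-response medians using one value per mouse at comparable increments above threshold. She should note that the interval includes the short time light takes to initiate spikes. Her design answers the question she asked.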